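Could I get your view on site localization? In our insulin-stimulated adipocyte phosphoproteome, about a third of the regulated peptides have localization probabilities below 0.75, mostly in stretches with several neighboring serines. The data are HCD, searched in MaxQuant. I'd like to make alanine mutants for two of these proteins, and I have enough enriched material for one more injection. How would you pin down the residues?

I'd spend the last injection on a targeted run of just the ambiguous peptides from those two proteins, using EThcD if you can get it. It largely preserves the phosphate and gives complementary fragments, improving your chances of cleaving between neighboring serines.

First, inspect the existing spectra and each candidate's probability. A 50:50 split between two serines already narrows things to two single mutants and a double, which may make the injection unnecessary. Check the extracted chromatograms too, because poor localization can reflect overlapping positional isomers, only one of which responds to insulin. PhosphoSitePlus and Akt, S6K or mTOR motifs help rank candidates, but don't establish the site.

For the run, use stimulated material if the sites go up, and schedule the precursors with generous windows on a shallower gradient. Start with 1.4 m/z isolation, 60,000 resolution and 200 to 250 ms maximum injection time, with calibrated ETD reaction times and about 25% supplemental activation. Favor charges of 3+ or higher and acquire HCD alongside. For doubly charged peptides, or without ETD, use PRM with stepped collision energies around 25, 30 and 35. Rehearse the method first, ideally with synthetic versions of the candidate isomers. Heavy-labeled ones can also be spiked in to test coelution.

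I'd accept a site with a probability above about 0.9 and clear fragments distinguishing it from its neighbors. Rely on ions that retain the phosphate, since phosphoric acid loss is indistinguishable from water loss from an unmodified fragment.

If a cluster stays unresolved, mutate all its plausible serines together, then dissect it with single mutants if there is a phenotype. I'd order that cluster mutant anyway, because a neighbor can be phosphorylated when the preferred serine is gone. Once you express the tagged proteins, immunoprecipitation also gives you fresh material for mapping with a second protease.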